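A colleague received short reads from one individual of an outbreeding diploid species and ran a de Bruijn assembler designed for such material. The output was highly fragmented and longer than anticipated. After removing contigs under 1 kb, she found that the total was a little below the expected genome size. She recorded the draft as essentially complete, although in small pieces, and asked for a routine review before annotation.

The filtered total does not establish completeness, and the sharp shrinkage is itself a warning. Once heterozygosity reaches about 1%, a shattered draft can gain something like 50% in length, mainly as redundant short pieces, while part of the genome is absent. Trimming merely makes the total look plausible. Assemblers built for heterozygous material can fail this way too.

The key omission is a comparison with the reads. She should obtain haploid size and heterozygosity from their k-mer spectrum, map them onto the unfiltered draft, remove duplicates, and call variants. SNP count divided by length should approach the spectrum's heterozygosity, and depth should approach sequenced bases divided by haploid size. Shortfalls in both suggest that alleles are collecting reads separately. Regions where both run high suggest collapsed copies, which can offset expansion in the total.

She should repeat this at neighboring parameter values, since one step may rescue the assembly, and annotate a contiguous version that fits the estimates. These magnitudes have a narrow evidence base, so her own reruns must decide.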